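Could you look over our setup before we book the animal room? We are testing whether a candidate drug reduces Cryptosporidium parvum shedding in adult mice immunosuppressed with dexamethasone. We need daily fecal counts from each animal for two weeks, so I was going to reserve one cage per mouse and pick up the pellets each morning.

House the mice in fours, mark them, and move each to a clean beaker for about ten minutes when you need pellets. Continuous isolation can weaken this infection so much that nearly half your controls may never shed detectably and counts may be many times lower, leaving the drug little to reduce. In fours, expect almost all to shed. Randomize whole cages and allow for cage in both sample size and analysis. Evidence on the size of this effect is thin, so pilot your controls in the intended housing first.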